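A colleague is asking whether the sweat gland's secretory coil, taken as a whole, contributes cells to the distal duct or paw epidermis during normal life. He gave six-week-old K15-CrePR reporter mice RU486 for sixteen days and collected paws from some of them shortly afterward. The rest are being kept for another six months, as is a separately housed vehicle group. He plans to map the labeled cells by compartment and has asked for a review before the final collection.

The design fits the question, and he should continue as planned.

Adult induction of K15-CrePR causes trouble when a conclusion depends on the label starting in luminal cells alone. The promoter appears to broaden with maturity, so adult treatment also marks long-lived myoepithelial cells that can later be mistaken for luminal offspring. Such a project would call for dosing on postnatal days 5–9 and aging the mice afterward. Here, however, the source of interest is the whole coil. Both layers belong to that source, and marking both is useful.

The remaining work is routine.

1. Image the baseline paws and confirm that label is present in the coil and absent from the distal duct and epidermis. Later movement can be inferred only from a known starting position.
2. Stain those sections for K8 and smooth muscle actin. Labeling patterns have not been uniform across labs, so he should confirm that both layers are represented in his own animals.
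3. Complete the six-month chase without more RU486. Coil labeling from this schedule should last through that period.
4. Collect treated and vehicle mice at the same age and process them together. The vehicle group shows how much label arises without the drug.
5. For each mouse, divide labeled cells by all cells scored, keeping coil, duct and epidermis separate.
6. Compare each compartment with its baseline and vehicle values. Label outside the coil supports a contribution only if it exceeds what initial labeling and leak could explain. If label stays within the coil, he can report no detectable contribution from the marked cells under these conditions.

His report should describe the traced population as coil cells, because this design cannot tell which layer produced a given descendant. His question does not require that distinction, so there is no reason to start a new cohort.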